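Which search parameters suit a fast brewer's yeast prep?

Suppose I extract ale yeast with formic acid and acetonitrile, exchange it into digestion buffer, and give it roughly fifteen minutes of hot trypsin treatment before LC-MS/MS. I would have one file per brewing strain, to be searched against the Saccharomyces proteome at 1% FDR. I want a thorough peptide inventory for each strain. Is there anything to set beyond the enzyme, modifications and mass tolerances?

Yes, test the number of missed cleavages allowed, starting with five.

In similar extracts of certain Gram-negative bacteria, including E. coli, a short, hot microwave digest leaves many peptides carrying three to five uncut sites. Moving from the usual two to five typically multiplies peptide identifications by two or three at the same FDR. Whether yeast searched against a single proteome behaves that way is an open question, but your own file can answer it.

Pick a representative run and make room for big peptides, with a maximum of 6,000 Da and suitable length and charge ranges. Search it four times, allowing two, three, four and five missed cleavages. Leave everything else alone, including the 1% FDR, and compare the peptide totals. Go beyond five if they have not flattened.

Don't substitute a look at the cleavage statistics from a default search. Sequences over the limit were never candidates, so those statistics can look healthy while much of the sample goes unidentified.

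If the totals climb substantially, process all your strains at the higher limit. If they are flat or falling, stay with two.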